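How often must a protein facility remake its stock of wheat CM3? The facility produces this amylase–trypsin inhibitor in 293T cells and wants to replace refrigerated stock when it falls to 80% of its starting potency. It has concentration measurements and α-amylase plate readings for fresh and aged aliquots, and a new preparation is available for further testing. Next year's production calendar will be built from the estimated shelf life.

A shelf life calculated straight from the amylase readings could be a ratio of noise to noise. A simple model shows why.

Let c be the total CM3 concentration, f the fraction still active, and K the concentration of fresh protein that halves the enzyme rate. If damaged molecules are inert, inhibition is

I = fc / (K + fc).

When fresh protein does not inhibit, K is effectively infinite and I is zero for every f. The readings then contain no information about ageing. Human-cell CM3 can behave this way toward both amylase and trypsin, as can Pichia-made 0.19, CM1 and CM3.

The first requirement is therefore an enzyme with a measurable K. For 293T-derived CM3, α-glucosidase is the best-supported choice, although the evidence is sparse.

To obtain I, combine 50 µL of yeast α-glucosidase, at about 0.1 U/mL in 100 mM phosphate, pH 6.8, with 50 µL of each CM3 dilution. Allow 10–15 minutes at 37 °C, add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside, and monitor 405 nm for 20 minutes. Keep rates linear and substrate near or below Km. Remove or match Tris, imidazole, glycerol and sugars. Subtract no-enzyme slopes, then use I = 1 − (rate with protein / rate with matched buffer).

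Before starting the time course, establish the dose range and confirm that fresh CM3 inhibits dose-dependently, acarbose inhibits, and a mock purification is inactive. If CM3 fails, test another α-glucosidase and assess its structure independently.

Setting I to one half gives IC50 = K/f, so

percent remaining = 100 × IC50(fresh) / IC50(stored).

At low doses, I is approximately fc/K. Curves that never reach 50% can therefore be compared at one such dose using 100 × I(stored) / I(fresh).

Measure refrigerated aliquots at intervals and schedule production before this percentage crosses 80. That date applies to enzyme inhibition and does not establish the stability of IgE binding or innate immune activity.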